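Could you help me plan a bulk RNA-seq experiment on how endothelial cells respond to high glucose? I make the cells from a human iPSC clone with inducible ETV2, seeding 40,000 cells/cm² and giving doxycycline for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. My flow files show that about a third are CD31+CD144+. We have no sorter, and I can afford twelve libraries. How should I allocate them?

Mixed cultures like yours often arise when ETV2 is induced sparsely in supplemented medium. Advanced DMEM/F12 contains insulin, which can lower purity, and your libraries would largely reflect unconverted cells.

First, seed 100,000–300,000 cells/cm². The next day, give the nearly confluent layer plain DMEM/F12 with only 1 µg/mL doxycycline for three days. Accept the cell loss and expand afterward in endothelial medium. Findings vary among labs, so run your old recipe alongside and look for over 90% double-positive cells. Then sequence six independent inductions, each split between high glucose and an osmotic control.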